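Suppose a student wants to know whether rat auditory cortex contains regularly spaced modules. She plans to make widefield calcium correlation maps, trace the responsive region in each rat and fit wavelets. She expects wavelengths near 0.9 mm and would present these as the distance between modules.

**Would that reading demonstrate modules?**

No. In young ferret visual cortex, this fitting returns about 0.9 mm even from featureless maps, so her rat pipeline needs checking.

**How should she check it?**

She should fill every rat's traced region with a constant correlation, rerun the identical fit and compare the two wavelengths in a paired test across rats.

**What may she conclude?**

A spacing requires both visibly repeating patches and a departure from that control. A match would not disprove modules, but she should then report that she could not establish their spacing.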